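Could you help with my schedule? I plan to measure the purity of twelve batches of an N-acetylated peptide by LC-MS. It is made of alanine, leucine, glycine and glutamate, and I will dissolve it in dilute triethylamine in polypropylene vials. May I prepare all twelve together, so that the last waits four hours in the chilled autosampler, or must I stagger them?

Prepare them together if you like, but let me explain why I paused. Your samples wait in a reagent, and waiting gives side reactions time to build up products. Maleimide dye left overnight with a protein, for example, strays onto amines although it was meant for cysteine.

Triethylamine, however new, can contain acetaldehyde, which adds 26 Da to a peptide's N-terminus and makes the batch look less pure. That is why people pretreat it with a primary amine.

The condensation needs a free amino group, though, and your peptide has none. Its N-terminus is acetylated, and none of its four kinds of residue has an amine in the side chain. Use the triethylamine as supplied, make up all twelve vials at once, and run them with your usual blanks and standard.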